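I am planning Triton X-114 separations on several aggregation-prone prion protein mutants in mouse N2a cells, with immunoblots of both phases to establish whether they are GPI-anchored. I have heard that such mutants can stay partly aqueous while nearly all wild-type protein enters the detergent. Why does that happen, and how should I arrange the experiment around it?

Some of these mutants do split, even though they carry anchors. Aggregation is the probable cause, and 3 M guanidine hydrochloride sends them almost wholly into detergent. Nobody has shown that the aqueous molecules hold buried anchors, however. They might lack anchors and enter detergent through newly exposed hydrophobic segments, so you need to test cleavage by phospholipase PIPLC.

Mix 120 µL of lysate in 2% Triton X-114 with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 buffer. Now separate at 37°C and discard the aqueous phase. This step is essential, because digestion fails in the diluted mixture at roughly 0.5 M guanidine.

Add 550 µL of 0.1% buffer to the detergent phase and clear it on ice. Incubate matched samples with and without 8 U PIPLC for 2.5 hours at room temperature, separate again and blot, including an endogenous anchored control. Score each mutant as carrying an anchor if the enzyme depletes it from detergent.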